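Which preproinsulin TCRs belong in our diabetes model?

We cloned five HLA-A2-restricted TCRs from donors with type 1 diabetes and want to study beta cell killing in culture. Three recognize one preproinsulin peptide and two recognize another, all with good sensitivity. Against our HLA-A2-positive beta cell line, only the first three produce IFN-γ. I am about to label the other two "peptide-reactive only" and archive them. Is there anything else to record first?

Give those two a high-antigen target and an unrelated cell background before labelling them. Put full-length preproinsulin into HLA-A2-expressing K562 at low and high levels, and test your beta line with and without extra expression. Include preproinsulin-negative counterparts of both.

So far, nothing shows that your line displays the second epitope adequately. The working TCRs see a different peptide, and synthetic peptide needs no processing. Modest avidity plus sparse presentation could explain your result.

Use TCR-positive effector-to-target ratios between 1:1 and 1:50. Read viability as well as IFN-γ, since killing can accompany weak cytokine release. Archive a nonresponder only if another TCR against its epitope specifically recognizes that target. If both remain negative everywhere, record them as unresolved. Exclude any that react without antigen.

This reasoning is borrowed from thin evidence in hepatitis B. You can test it by comparing expression levels within each line, then the lines at matched antigen and HLA. Finally, confirm responders on HLA-A2-positive primary islets, because a transfectant cannot tell you what beta cells present.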